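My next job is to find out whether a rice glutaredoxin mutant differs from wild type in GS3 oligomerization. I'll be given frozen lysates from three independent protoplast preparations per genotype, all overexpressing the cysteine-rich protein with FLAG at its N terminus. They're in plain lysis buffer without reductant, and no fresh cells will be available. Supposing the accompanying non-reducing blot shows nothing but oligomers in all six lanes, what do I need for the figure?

I'll need another blot. Overexpressed FLAG-GS3 can run entirely as oligomer in both backgrounds even when partial reduction distinguishes them, so six matching lanes wouldn't answer the question.

I can't redo the lysis with a thiol blocker, so I'll go straight to 4% final β-mercaptoethanol. First I'll confirm comparable FLAG-GS3 levels in fully reduced aliquots and equalize protein concentrations, since uneven expression or loading could contribute to an apparent difference. Every tube then gets the same dose, time and temperature. The exact incubation isn't settled, so I'll try spare aliquots before risking a boil. If I get only monomer I'll cut the dose, and if I get only oligomer I'll increase it, for both genotypes alike.

I'll load equal amounts on 10% SDS-PAGE, put untreated controls several lanes away from the diffusing reductant, and transfer everything up to and including the wells. For each preparation I'll work out oligomer/(monomer + dimer + oligomer). The figure will show all six values on an axis labeled "oligomer remaining after treatment."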